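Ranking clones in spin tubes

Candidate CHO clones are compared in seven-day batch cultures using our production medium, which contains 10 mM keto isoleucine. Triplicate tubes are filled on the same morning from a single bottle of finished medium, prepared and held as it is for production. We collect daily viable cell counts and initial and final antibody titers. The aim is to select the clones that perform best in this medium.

Keto isoleucine can lower riboflavin before inoculation, which matters when supplemented medium is compared with unsupplemented medium or when uptake is calculated from another medium's starting value. Here every tube receives the same finished medium at the same age. All clones start with equal riboflavin, so the usual ranking is valid without extra vitamin controls.

1. Seed all tubes at the same viable density, so that no clone has a head start.
2. Randomize shaker positions, so that local differences in temperature or mixing do not favor one candidate.
3. Integrate viable cell density over time by averaging each pair of consecutive counts, multiplying by the interval, and summing. This accounts for differences in growth.
4. Divide the increase in titer by that integral. The resulting specific productivity distinguishes strong producers from clones that simply make more cells.
5. Rank by mean titer and specific productivity, taking viability and replicate scatter into account, since small gaps may be noise.
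6. Advance the leading clones, because they performed best in the medium you intend to use.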